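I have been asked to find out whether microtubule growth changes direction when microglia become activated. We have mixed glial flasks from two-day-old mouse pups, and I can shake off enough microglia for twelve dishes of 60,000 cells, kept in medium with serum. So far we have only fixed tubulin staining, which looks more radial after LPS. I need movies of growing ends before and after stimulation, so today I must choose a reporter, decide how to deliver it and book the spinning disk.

A hasty plan would get the calendar wrong. My first thought was that microglia resist AAV and single-stranded vectors are slow, so I would need mRNA, or a microglia-evolved capsid and five to seven days. But permissiveness depends on capsid and setting. In neonatal shake-off cultures with serum, ordinary AAV-DJ expresses in one to two days. Waiting a week would overrun my four-day culture window.

Here is what I will do.

1. I will order single-stranded AAV-DJ with CBh driving an eGFP-tagged plus-tip-binding peptide. Self-complementary packaging is unnecessary.
2. I will plate on collagen IV-coated glass in DMEM with 10% FBS and 10 ng/mL CSF-1, finishing within four days.
3. I will add 5 × 10^4 vector genomes per cell. Volume is cells times MOI divided by titer, so each dish needs 1.5 µL of a stock at 2 × 10^12 genomes/mL.
4. I will image two days later, scheduling LPS around that booking. The signal should be faint and even, which suits tracking, so I won't add virus just for brightness.

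The support comes from one laboratory, and results elsewhere are mixed. I will therefore pilot each lot at one-third, one and three times the dose, count green cells, and keep the lowest dose giving distinct, trackable comets in five-minute movies. If that fails, I will reconsider mRNA or a specialized capsid.

I also need a quiet baseline. I will run Nos2, Ptgs2 and Il1b qPCR on untreated and virus-only cells, with LPS as the positive control. I expect no detectable induction from the virus, although this panel could miss an interferon response. Finally, I will confirm that transduced cells react to 5 µg/mL LPS. Growth should turn more outward in about an hour, and track numbers should peak around four hours.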